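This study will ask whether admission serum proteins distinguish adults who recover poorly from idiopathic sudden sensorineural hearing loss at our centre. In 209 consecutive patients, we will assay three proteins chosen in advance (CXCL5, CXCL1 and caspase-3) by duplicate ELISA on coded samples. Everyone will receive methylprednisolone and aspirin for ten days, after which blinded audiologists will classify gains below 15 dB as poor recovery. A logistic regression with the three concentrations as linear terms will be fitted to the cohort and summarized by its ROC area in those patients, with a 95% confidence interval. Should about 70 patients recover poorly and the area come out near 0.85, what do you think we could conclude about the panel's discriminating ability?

I'll start by following the proteins out of the vein. While the blood clots, platelets release CXCL5 and some CXCL1, and if the tube waits a long time, damaged blood cells can add caspase-3. After separation and freezing, the concentrations should change little. What reaches the ELISA is therefore partly circulating protein and partly protein released in the tube. Does that undermine the question? It limits what I could say about the cochlea, but serum concentration is the intended predictor. To manufacture an area of 0.85, handling would have to track an outcome that is unknown for another ten days. With consecutive admission samples, I would expect variable waits mostly to blur a real association.

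Next those concentrations enter a model that is scored on the patients used to fit it, so I wonder how much of its performance is fitted noise. Some is, but there are only three prespecified linear terms, with no marker selection or cutpoint search. About 70 poor recoveries gives roughly 23 events per predictor. Three useless markers would typically yield an apparent area in the upper 0.5s at this sample size, and with a strong signal the optimism is smaller, roughly 0.01 to 0.02. It would need to approach 0.1 to change my reading. A bootstrap could quantify it, but I would expect little movement.

I would conclude that the panel discriminates well between poor and better recovery among patients at your centre receiving this treatment. A randomly chosen poor recoverer would have the higher score in about 85% of pairings, with a rough 95% interval of 0.79 to 0.91 and an optimism-corrected area around 0.83 to 0.84. Performance elsewhere, and added value over age and the initial audiogram, remain separate questions.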